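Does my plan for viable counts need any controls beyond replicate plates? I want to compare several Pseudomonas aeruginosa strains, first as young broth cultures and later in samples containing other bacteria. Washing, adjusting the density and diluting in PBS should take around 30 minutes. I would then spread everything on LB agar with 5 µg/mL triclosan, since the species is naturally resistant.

Change the agar first, because replicates will only repeat a built-in undercount. After that long in PBS, P. aeruginosa gives fewer colonies on LB-triclosan plates than the same suspension gives without triclosan. Expect your cultures to come out about 25–80% low. The amount varies by strain, so it doesn't cancel in comparisons. The loss takes both the PBS handling and the drug, but nobody knows the mechanism, so don't assume another buffer would be safe.

Keep your PBS steps and spread the dilutions on triclosan-free Vogel–Bonner minimal (VBM) agar, which recovers cultures as well as plain LB agar does. For the mixed samples, also plate uninoculated material to see whether VBM holds back the other bacteria.

If you need triclosan plates for the pure cultures, use LB broth for resuspension, density adjustment and every dilution, working promptly because the cells can grow in it. That prevents the loss in pure cultures, but it is unproven for mixed samples. Since you want one method for both stages, use VBM with the uninoculated control.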